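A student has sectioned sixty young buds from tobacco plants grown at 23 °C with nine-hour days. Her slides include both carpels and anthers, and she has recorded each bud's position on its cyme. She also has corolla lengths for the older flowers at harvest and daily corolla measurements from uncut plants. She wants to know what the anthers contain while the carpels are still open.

Each bud is one snapshot of two organs changing at different speeds. Suppose carpels arise at time zero and fuse at F, while the inner tapetum appears at T. Open carpels establish only that age is below F. Whenever T precedes F, that description covers anthers with and without a tapetum. Under short days, F − T is roughly two days, although the staging table places unfused carpels before the tapetum.

She therefore needs separate scores for fusion, inner tapetum and outer tapetum in every bud, plotted against something continuous. Pistil length from her sections will serve.

Age supplies a second axis. Exponential corolla growth gives L = R × exp(rt), where t is time since reaching reference length R. If successive flowers share r and are P days apart, ln(Ln/Lnext) = rP. Hence t = P × ln(Ln/R)/ln(Ln/Lnext), where Ln is the youngest corolla exceeding R and Lnext is its successor. She takes P, by position, from the uncut plants and subtracts successive intervals to age younger buds.

The two-day gap rests on limited evidence, so her own plots should set the boundaries.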